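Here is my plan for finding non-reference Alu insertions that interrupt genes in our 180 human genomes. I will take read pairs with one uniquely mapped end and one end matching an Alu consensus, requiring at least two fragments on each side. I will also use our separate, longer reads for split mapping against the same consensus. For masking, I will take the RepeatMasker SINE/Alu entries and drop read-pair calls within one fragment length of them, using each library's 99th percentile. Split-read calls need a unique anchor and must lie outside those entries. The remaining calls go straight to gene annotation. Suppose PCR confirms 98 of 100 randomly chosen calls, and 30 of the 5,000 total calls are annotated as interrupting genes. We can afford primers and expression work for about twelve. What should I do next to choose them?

Your PCR result shows that the call set is good overall, but it says little about these thirty. A random hundred would include fewer than one of them on average, and a 2% error rate allows about a hundred false calls in total. Since so few calls qualify, I take interrupting to mean hitting exons, where selection removes many real insertions. Is there a kind of error that would favour those locations?

Random chimeric fragments are unlikely to supply two supporting pairs on each side. Ordinary reference Alus are covered by your mask, and using each library's fragment distribution is sensible. The mask, however, follows RepeatMasker's labels, while your read matching follows sequence similarity. Alu descends from 7SL RNA, whose genes and hundreds of pseudogenes retain Alu-like sequence but are classified as srpRNA. SVA elements also contain an Alu-like segment and have their own label. Neither is in your SINE/Alu entries.

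At such a locus, one read can anchor in unique flanking DNA while its mate matches the Alu consensus, on both sides and without any insertion. Longer split reads can make the same mistake, so agreement between your methods would not settle it. Worse, many 7SL copies are themselves annotated as genes. A false call there would be reported as interrupting a gene almost automatically. Even twenty such calls would barely affect your overall validation rate, yet make up two thirds of your shortlist. Ranking by read support or frequency would favour them, because everyone carries the reference sequence.

I cannot tell how many are affected, but the check takes an afternoon. Before ordering primers, compare all thirty with the full RepeatMasker annotation and gene types, setting aside calls explained by 7SL, SVA or other Alu-related reference sequence. Then inspect the remaining reads for a junction absent from the reference, ideally with a poly(A) tail and target-site duplication. Choose up to twelve survivors, favouring coding exons in genes expressed in your available material, even if that leaves fewer.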